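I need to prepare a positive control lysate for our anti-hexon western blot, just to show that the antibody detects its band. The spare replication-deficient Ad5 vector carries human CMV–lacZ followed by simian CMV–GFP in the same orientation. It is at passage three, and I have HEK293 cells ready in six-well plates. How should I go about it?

The map shows a gene sandwiched between related sequences, in a genome that I'm about to replicate again. Recombination can remove such a gene, probably through small regions of exact agreement. With these two promoters, 61% identity is no protection, and lacZ could already be nearly absent after three passages. If I wanted to deliver lacZ, I'd want CMV paired with EF1α.

But that loss only misleads when the answer depends on the missing DNA. Hexon is encoded in the backbone, well outside the two promoters. Intact and deleted genomes both grow in HEK293 cells and make the same hexon, so any mixture gives me my band.

I'll use the stock as it is, infect a well, harvest when the cells round up, and run the lysate beside an uninfected one.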